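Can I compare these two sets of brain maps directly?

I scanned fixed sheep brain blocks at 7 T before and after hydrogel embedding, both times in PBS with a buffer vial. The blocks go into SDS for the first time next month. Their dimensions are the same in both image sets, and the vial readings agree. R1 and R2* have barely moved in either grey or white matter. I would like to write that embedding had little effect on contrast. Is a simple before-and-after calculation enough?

Yes, it is. The comparison becomes misleading after SDS clearing, when a block can swell to as much as three times its volume. The extra water weakens contrast, and that loss is easily credited to lipid removal. Your blocks have not been in SDS and have kept their dimensions, so there is no such dilution to account for.

Use matching regions in the two scans and work out C = R(white) − R(grey), once for R1 and once for R2*. Report 1 − C(embedded)/C(baseline) with its spread across blocks, and give the individual tissue rates too. Values close to zero support your sentence, and little change is what one expects from embedding alone. You need no additional scan or correction for this claim.

Measure the volumes again after next month's clearing. If the blocks have grown, follow the PBS scan with one in 47.5% 2,2′-thiodiethanol, which can bring them back near their original size, before you draw conclusions about lipids.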